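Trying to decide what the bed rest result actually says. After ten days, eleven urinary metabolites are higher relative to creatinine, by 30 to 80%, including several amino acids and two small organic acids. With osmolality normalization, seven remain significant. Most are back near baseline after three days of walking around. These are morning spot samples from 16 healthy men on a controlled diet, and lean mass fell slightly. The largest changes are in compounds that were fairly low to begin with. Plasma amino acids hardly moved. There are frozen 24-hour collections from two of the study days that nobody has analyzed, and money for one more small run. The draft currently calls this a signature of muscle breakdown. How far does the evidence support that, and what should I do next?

The evidence supports a largely reversible change in normalized urinary metabolites during bed rest, but it doesn't establish muscle breakdown. Disuse atrophy in healthy people is driven largely by reduced protein synthesis, which can also leave spare amino acids to excrete. Steady plasma levels don't exclude a muscle source, but make altered renal handling a serious alternative.

The seven that survive both normalizations are your best candidates. A slight loss of lean mass can't explain them through creatinine alone, which would have to fall by 23 to 44%. More dilute urine could, though, since both normalizations inflate a signal that stays flat, such as one near the noise floor. If osmolality fell during bed rest, check that raw concentrations track it within each study day, and set aside any that don't. Do check the low-abundance compounds against their quantification limits at each time point, and correct for multiple testing.

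I'd spend the money on the 24-hour collections, provided they cover baseline and late bed rest. Check recorded volumes and completeness, then run the pairs in one targeted batch for the eleven metabolites, creatinine and 3-methylhistidine, adding urea or total nitrogen.

Higher daily output, from quantifiable concentrations, would confirm increased excretion, while unchanged output would point to normalization or morning timing. Higher nitrogen at constant intake supports net protein loss. Higher 3-methylhistidine supports increased myofibrillar breakdown, provided the diet was meat-free or meat intake was constant. If there's no baseline collection, use the run for 3-methylhistidine in the spot samples instead.

For now, if the seven pass those checks, I'd write "reversible changes in urinary amino and organic acids during bed rest" and keep muscle as a possible explanation in the discussion.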